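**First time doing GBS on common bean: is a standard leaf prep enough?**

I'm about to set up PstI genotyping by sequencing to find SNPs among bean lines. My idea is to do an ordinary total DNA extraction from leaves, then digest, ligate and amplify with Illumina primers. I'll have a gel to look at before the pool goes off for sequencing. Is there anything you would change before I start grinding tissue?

**Best answer**

Yes, I'd change both the extraction and the PCR. With total bean leaf DNA, PstI libraries can end up dominated by something at about 90 bp. It looks just like dimer, so it's tempting to reorder primers and dilute adapters. But this product comes from mitochondrial DNA, which would still be sitting in your samples afterward.

Start by taking up each ground sample in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. The Triton is meant to free organelle DNA into the liquid. Centrifuge for 10 minutes at 200 g, throw away the liquid and do your extraction on the pellet.

Digest and ligate, then switch to two-step cycling. Make sure your primers are long enough to anneal at 72°C. Give the reactions 2 minutes at 95°C, then 24 rounds of 95°C and 72°C for 20 seconds each, and finish with 5 minutes at 72°C.

That pair of changes is what keeps the band down. I can't tell you how much each does alone, so don't skip either. Look for the band on your gel, then run the pool on 2.5% agarose and cut out 200 to 500 bp for insurance.

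As for how it forms, the best guess is that the primers partly match mitochondrial DNA. It could also be a tiny mitochondrial fragment that picks up adapters, although the size argues against that. You don't need to settle this to proceed.

Real dimers can still happen. An equally bright band at the same position in a no-template PCR means you should chase primer dimer or contamination. If that lane is blank but adapter-only and lambda libraries both match your band, titrate adapters and clean up.

For your first batch, use the Triton spin, the 72°C program and the gel cut from the outset.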